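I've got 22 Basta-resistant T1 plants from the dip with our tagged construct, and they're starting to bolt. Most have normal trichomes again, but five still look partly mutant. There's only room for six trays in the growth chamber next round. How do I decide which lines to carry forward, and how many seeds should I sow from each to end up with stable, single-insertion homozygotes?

I'd carry forward about twelve of the fully rescued plants, choosing healthy, fertile ones. The five partial rescues probably express weakly or are silencing, so leave them out. Sleeve and harvest every plant separately, and keep all the seed as backup. If you can, check the tag now by fluorescence or a leaf blot, favoring moderate expression of full-length protein.

Do the segregation on plates to save your trays. Sow about 100 T2 seeds per line on half-strength MS with 10 mg/l glufosinate, stratify for two or three days, and score after about ten days alongside the untransformed mutant. Keep lines that are about 75% resistant. Around 94% or more suggests multiple loci, while well below 75% suggests silencing or poor transmission.

Choose the best six lines and transplant twelve resistant seedlings from each, one line per tray. A third of resistant plants should be homozygous, so twelve gives you a 99% chance of at least one. Eight still gives 96% if space is tight. If plates aren't an option, sow half a tray per line, spray with Basta, count the survivors and thin them.

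Harvest the T2 plants individually and test about 40 T3 seeds from each. Homozygous families will be entirely resistant, whereas the rest will show about a quarter sensitive seedlings. Let the seed dry for two weeks first so that it germinates evenly.

Aim to finish with three independent lines showing uniform trichome rescue and consistent tag expression in T3, and check again in T4. A 3:1 ratio indicates one locus, which can still contain tandem copies prone to silencing, so use qPCR or digital PCR if you need a true single copy.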